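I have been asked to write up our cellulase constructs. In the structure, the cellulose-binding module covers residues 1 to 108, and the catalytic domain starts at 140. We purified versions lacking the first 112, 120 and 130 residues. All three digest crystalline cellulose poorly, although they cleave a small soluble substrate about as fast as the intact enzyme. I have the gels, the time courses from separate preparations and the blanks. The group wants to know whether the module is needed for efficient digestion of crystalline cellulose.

All three cuts fall between residues 108 and 140, in the linker. None of these proteins carries any of the binding module.

That matters because a row of inactive truncations can mislead when the cuts land inside a fold. The leftover piece may misfold or inhibit the rest of the protein, even when the gel looks normal. Every construct can share that defect, and activity may return once the last of the domain is gone. Had we stopped at residues 30, 60 and 90, I would need to make the catalytic domain alone before claiming anything.

Here we have already made it, with three different starting points. Its normal rate on the soluble substrate is good evidence that it folds and works. There is no remnant to blame, so I can read the deletions in the ordinary way, without further cloning.

1. I will confirm from the records that the enzymes were compared at equal molar concentrations, since their masses differ.
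2. I will subtract the matching no-enzyme blank from each time course and take rates over the same early interval.
3. For each substrate, I will calculate 100 × (corrected construct rate) / (corrected full-length rate).
4. I will plot those percentages against the deletion endpoint, showing each preparation separately and drawing the domain boundaries underneath.
5. I will report whatever activity remains on crystalline cellulose, so that nobody takes slow digestion to mean none.

The write-up will say that the binding module is required for efficient digestion of crystalline cellulose under our assay conditions, and that it is dispensable for cleaving the soluble substrate. If the group later wants to know which residues matter, alanine substitutions at conserved positions in the intact enzyme would be the next experiment. The present conclusion does not have to wait for them.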